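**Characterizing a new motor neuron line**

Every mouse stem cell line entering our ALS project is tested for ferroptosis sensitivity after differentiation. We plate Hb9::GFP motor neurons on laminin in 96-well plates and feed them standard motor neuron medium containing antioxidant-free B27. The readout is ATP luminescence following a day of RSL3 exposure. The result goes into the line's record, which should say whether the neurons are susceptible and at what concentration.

A quick test in standard medium could record a sensitive line as resistant. Its β-mercaptoethanol (BME) can prevent RSL3 killing even with antioxidant-free B27, and even though GPX4 lies downstream of cysteine supply.

1. Inspect the recipe for thiols and antioxidants, then exchange into BME-free medium and dilute the drug in it. Half-volume changes leave half the BME.
2. Keep sister wells in BME, matching density and other supplements. Protection is not seen in every lab, so we check it ourselves.
3. Examine vehicle wells, because stress from withdrawal could be mistaken for drug action.
4. Apply twofold RSL3 dilutions from 2 µM to below 1 nM for 24 hours, since unprotected neurons may respond at nanomolar doses.
5. Compute 100 × (treated − blank) / (vehicle − blank) separately for each medium, because baselines can differ.
6. Record the BME-free EC50 as the line's sensitivity. Add the with-to-without EC50 ratio, or its lower bound, to document masking.
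7. Establish ferroptosis through rescue with 1 µM liproxstatin-1 and BODIPY-C11 oxidation. Stain a reporter-free counterpart, because GFP overlaps with the dye.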